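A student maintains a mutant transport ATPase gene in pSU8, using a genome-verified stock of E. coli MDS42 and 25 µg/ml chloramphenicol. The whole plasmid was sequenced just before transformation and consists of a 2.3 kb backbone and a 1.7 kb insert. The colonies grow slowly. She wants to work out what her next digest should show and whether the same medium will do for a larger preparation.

Digest bands reflect the starting plasmid plus any changes that arise and spread during growth. With a burdensome insert in this vector, routine chloramphenicol can enrich copies that acquire host IS10 upstream of cat. Thus backbone size = 2.3 kb + 1.3 kb × n, where n is one after insertion and otherwise zero.

Insertion requires a donor. MDS42 has been stripped of insertion sequences, and both stock and plasmid were verified, so n is zero. She should keep 25 µg/ml, expect bands of 2.3 and 1.7 kb, and check for deletions as usual.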